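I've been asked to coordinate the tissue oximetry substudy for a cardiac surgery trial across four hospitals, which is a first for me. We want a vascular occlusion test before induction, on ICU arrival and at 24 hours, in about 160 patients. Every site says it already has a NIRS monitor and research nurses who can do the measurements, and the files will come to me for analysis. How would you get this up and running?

First, find out exactly what each site has: make, model, sensor, software version and a real exported file. Occlusion slopes can differ twofold or more between types of oximeter even when resting values look alike, so no fixed offset makes them interchangeable. Cardiac theatres usually have cerebral oximeters, some of which log too slowly for a recovery slope or clip the minimum and overshoot. You want a sample at least every two seconds and ideally one model everywhere, borrowed if necessary. Failing that, keep each patient on one device and analyse slopes as ratios to their pre-induction value, adjusted for site. That may not remove the whole device effect, so before pooling, compare the models on volunteers, plotting their difference against their mean throughout the test. Check that the monitor will be free at all three times.

Then write a one-page illustrated procedure. I'd use the thenar eminence, which is less affected by oedema, or one named forearm muscle at all sites if the sensors won't fit the hand. Use the arm without the arterial line, avoid a radial harvest arm, and agree beforehand what to do when those conflict. Outline the probe position on the skin. After five minutes' rest, record three minutes of baseline, inflate rapidly to 50 mmHg above systolic for three minutes, release at once and record for five more. Releasing at 40% StO2 standardises the stimulus better, but needs matching devices and a pilot, since some take impractically long to get there. Make recovery slope the primary outcome, and confirm that the trial's ethics approval and consent cover the test.

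Train the nurses in person, with identical cuffs, and have each send you two or three acceptable volunteer traces before testing patients. ICU arrival is the measurement most likely to be missed, so allow a window, say 30 to 90 minutes, and arrange evening cover. The form should capture the device, cuff times, blood pressure, vasopressor doses, temperature, haemoglobin, SpO2 and sedation.

Ask for raw, event-marked files labelled by study number within a day, since some monitors overwrite their memory. Analyse them with one script, blind to allocation, and feed back promptly. Start with five patients at one site, fix what goes wrong, and then open the other three.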